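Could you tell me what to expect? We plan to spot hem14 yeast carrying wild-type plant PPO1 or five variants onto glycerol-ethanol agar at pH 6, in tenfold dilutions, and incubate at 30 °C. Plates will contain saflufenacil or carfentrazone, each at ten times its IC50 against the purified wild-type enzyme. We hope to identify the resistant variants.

You are asking different compounds to work under identical conditions, which tends to shortchange whichever is least suited to them. Protein expression offers a similar pattern: one of two related proteins can look feeble in a shared vector, yet equal its partner in another.

Your medium disadvantages saflufenacil, probably because only about 2.5% is uncharged and readily absorbed. Both doses are also low, since plates can require 200–600 times the IC50. Expect widespread growth, wild type included, which says nothing about resistance.

Choose a pH for each herbicide. Begin with 500 µM saflufenacil at pH 3, but keep carfentrazone, which is weaker there, at pH 6 and 100 µM. Titrate wild type in twofold steps at both pH values, then test variants where it barely grows, against controls matched for pH and solvent.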